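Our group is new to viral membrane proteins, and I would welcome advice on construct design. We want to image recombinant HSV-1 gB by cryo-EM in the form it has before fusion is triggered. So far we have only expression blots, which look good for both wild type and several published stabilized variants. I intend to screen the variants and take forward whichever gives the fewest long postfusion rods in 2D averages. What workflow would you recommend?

The central helices of gB are straight in both the closed prefusion and postfusion states, and kinked in the primed state between them. A helix-breaking substitution such as H516P or N511P therefore probably penalizes both ends, and it leaves the protein primed. Your screen would reward this outcome, because it scores only the loss of rods.

1. Make full-length mature wild type, residues 31–904, your lead construct. Place a signal peptide and affinity tag at its N terminus, use human suspension cells, and extract with DDM/CHS at pH 8. Its own restraints should keep around 80% closed.

2. Go beyond 2D averages. Sort the compact particles in 3D, scoring tightly bundled, straight helices under a sealed apex as closed, and splayed, bent tips as primed. The expected fraction rests on little evidence, so rely on your own tally.

3. If you require uniformity, introduce S392C/A527C alone. This joins domain II to the central helix where they meet in the closed trimer, at the cost of some local loop distortion.

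4. Accept a variant only after superimposing it on closed wild type.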